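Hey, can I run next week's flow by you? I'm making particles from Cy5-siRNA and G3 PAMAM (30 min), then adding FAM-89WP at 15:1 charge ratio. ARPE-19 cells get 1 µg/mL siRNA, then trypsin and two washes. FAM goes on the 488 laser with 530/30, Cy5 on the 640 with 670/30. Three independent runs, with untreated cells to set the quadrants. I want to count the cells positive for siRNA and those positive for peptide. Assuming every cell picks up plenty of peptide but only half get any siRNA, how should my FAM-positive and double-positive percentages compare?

You should see close to 100% FAM-positive and about 50% double-positive, so the double-positive figure will be roughly half the FAM figure. The remaining half of the cells will sit in the FAM-only quadrant, with almost none in the Cy5-only or double-negative quadrants.

Since every cell has peptide, every cell that takes up siRNA is automatically double-positive. Your total Cy5-positive and double-positive percentages should therefore be essentially the same.

The one thing I wondered about was whether bright FAM could spill into the Cy5 channel and push peptide-only cells over the line, given that you're setting quadrants on untreated cells. For that to happen, FAM would need to give appreciable signal around 670 nm in the 640 laser's detector. It is essentially not excited at 640 nm, and its emission peaks near 520 nm, with very little left that far into the red. In the other direction, Cy5 is barely excited at 488 nm and emits nothing useful in the 530/30 window. With separate lasers and those filters, spillover is far too small to move your percentages meaningfully, and untreated cells are a reasonable basis for the quadrants.

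For each of the three runs, gate on intact single cells and report total FAM-positive, total Cy5-positive and double-positive. On the plot, expect two populations, both high in FAM and separated along the Cy5 axis.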